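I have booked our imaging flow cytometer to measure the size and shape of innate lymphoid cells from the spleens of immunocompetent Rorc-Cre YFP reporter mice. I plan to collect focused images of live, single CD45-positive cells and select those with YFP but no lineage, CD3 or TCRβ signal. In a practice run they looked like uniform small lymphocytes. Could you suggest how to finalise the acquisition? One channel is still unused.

Images like these arise from both ILCs and αβ T cells, because T cells also inherit YFP and can shed their surface CD3 and TCRβ signal through downregulation. Being so numerous, they may supply most of your gallery, and appearance will not distinguish them. Use the spare channel for CD5, which these T cells retain. Set its threshold with a fluorescence-minus-one control and the same spleen's T cells, then measure only CD5-negative cells. The contamination varies and is not widely documented, so show the CD5 plot and report the excluded fraction for each mouse.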